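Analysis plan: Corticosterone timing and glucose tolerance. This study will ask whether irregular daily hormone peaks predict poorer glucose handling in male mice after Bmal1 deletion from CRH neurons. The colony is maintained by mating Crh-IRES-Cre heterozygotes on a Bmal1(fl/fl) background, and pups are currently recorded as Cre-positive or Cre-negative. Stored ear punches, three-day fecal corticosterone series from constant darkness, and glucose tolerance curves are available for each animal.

Group assignment. Ear punches will be retyped for wild-type and knock-in Crh alleles. Only Crh(Cre/Cre) mice will count as knockouts. About two thirds of Cre-positive pups will have one copy, which leaves paraventricular CRH neurons with BMAL1 and corticosterone rhythms normal. Counting them as mutants would dilute any effect.

Validation. Because the supporting evidence is sparse and laboratories disagree, we will co-stain CRH and BMAL1 in one-copy and two-copy mice before modeling. Additional Crh(Cre/Cre); Bmal1(+/+) mice will undergo both assays to detect insertion effects. Abnormalities in that group will halt use of the homozygous design. Controls will be merged only if they retain BMAL1 and show comparable rhythms.

Analysis. Daily amplitude will equal mean corticosterone at circadian times 10–18 divided by that at 22–6. Peak clustering will be assessed by Rayleigh test. Glucose area under the curve will then be regressed on each mouse's circular standard deviation of peak time, adjusting for verified genotype. Conclusions will apply to CRH cells generally, since deletion extends beyond the paraventricular nucleus.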